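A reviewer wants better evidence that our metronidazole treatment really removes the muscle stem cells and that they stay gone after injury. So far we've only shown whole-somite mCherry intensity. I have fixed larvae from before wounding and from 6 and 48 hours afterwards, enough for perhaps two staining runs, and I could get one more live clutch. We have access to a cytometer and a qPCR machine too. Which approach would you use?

Stain your fixed larvae for Pax7 and count cells per somite. That shows loss independently of the transgene, whereas mCherry intensity mixes living cells with debris and misses unlabelled stem cells.

- Use the first run on a few larvae to check conditions, including vehicle controls. Try DSHB anti-Pax7 at about 1:10 to 1:50 for supernatant, with rabbit anti-mCherry and DAPI. Long fixation may require antigen retrieval.
- Use the second for all three time points, treated and vehicle together, aiming for eight to ten larvae per group.
- Count blind through confocal stacks of the same somites, treating each larva as one replicate. Exclude the bright, superficial Pax7-positive xanthophores, and report mCherry-negative Pax7 cells separately, since these reveal escape.

The pre-wound samples establish depletion, and the 48-hour samples test recovery when controls should have accumulated cells at the wound. If treated larvae have red fibres confined to the wound at 6 hours, don't score them as survival or repair. They are probably injured fibres that took up mCherry from killed cells, though fixed samples can't exclude earlier labelling.

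I'd spend the live clutch on missing controls, especially drug-treated non-carriers, and on following individual larvae from before wounding to about four days after injury, if your approvals allow. Fix some during treatment for TUNEL if the reviewer wants evidence of death.

Should the antibody fail, use HCR for pax7a and pax7b. Cytometry still depends on the reporter, and qPCR is muddied by neural and pigment cell pax7, so neither would be as convincing.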